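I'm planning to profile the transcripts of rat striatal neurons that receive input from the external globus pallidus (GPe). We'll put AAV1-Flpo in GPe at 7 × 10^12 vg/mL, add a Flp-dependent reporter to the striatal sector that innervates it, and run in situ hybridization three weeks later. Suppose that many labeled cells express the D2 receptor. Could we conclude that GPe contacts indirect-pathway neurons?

Your candidate recipients also send axons to the injection site. Whenever that is so, a tracer capable of both crossing synapses forward and traveling backward has two ways into the same cell type. AAV1 is such a tracer, and D2 neurons project to GPe, so either route could give your result. You could mistake output cells for targets, or dismiss real targets because the outgoing projection is so large.

In fact, your protocol appears able to label predominantly recipients. Nobody knows why, and other groups have had mixed results, so test it with something on which the routes disagree. GPe terminals are roughly five times denser in matrix than in striosomes, while cells projecting to GPe show no preference.

Prepare rats with labeled GPe axons, and others given 5% FluoroGold at the same site at least four days before perfusion. Stain for mu-opioid receptor, pair each striosome with an equal patch of neighboring matrix within the reporter's spread, and calculate the matrix share of labeled cells per animal. A share near FluoroGold's, around half, suggests backward transport. A strong shift toward the terminals supports calling your D2 cells putative recipients.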